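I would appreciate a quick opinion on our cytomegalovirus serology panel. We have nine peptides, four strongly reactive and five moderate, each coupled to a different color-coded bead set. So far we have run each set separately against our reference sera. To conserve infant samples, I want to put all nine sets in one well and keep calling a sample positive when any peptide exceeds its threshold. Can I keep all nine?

Each reading comes from antibodies binding to a bead covered with one kind of peptide. Signal typically falls when different peptides share a surface, probably because antibodies lose their two-armed grip, and moderate peptides then lose the most sensitivity. That effect varies between labs, so mixed coatings need checking against separate wells.

Your peptides sit on separate beads and keep their identical neighbors, so this penalty should not apply. Keep all nine and your calling rule. Do the ordinary singleplex versus multiplex check on reference sera, confirm each threshold with negatives, and proceed.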